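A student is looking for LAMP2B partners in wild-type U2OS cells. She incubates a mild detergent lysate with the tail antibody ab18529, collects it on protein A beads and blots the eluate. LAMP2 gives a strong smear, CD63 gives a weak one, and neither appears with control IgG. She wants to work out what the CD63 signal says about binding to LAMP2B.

Beads collect the partners of everything captured, and ab18529 can capture substantial LAMP2A, which associates with CD63 and Alix. Approximately, then:

CD63 recovered = aA + bB.

Here A and B are the captured amounts of each isoform, and a and b are the CD63 carried per unit. Signal can therefore appear even when b is zero. IgG removes both terms, so it cannot separate them.

Test A by blotting the eluate with anti-LAMP2A ab18528, especially since the cross-reactivity evidence covers only one cell line. Then eliminate A by knocking out exon 9A, checking that LAMP2B and CD63 remain expressed. Credit LAMP2B only if CD63 recovery survives this but disappears without LAMP2B.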